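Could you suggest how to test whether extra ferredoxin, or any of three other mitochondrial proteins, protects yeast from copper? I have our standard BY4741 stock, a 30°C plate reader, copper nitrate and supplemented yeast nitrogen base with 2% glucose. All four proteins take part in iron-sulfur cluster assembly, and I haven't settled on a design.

Many would insist on respiratory medium, but cluster assembly is essential on your glucose too. The subtler issue in any rescue test is whether the host has so much capacity that more protein is redundant. That probably explains why ferredoxin fails to protect W303, or cells whose HAP1 gene has been repaired. Your BY4741, however, is already defective in this respiratory regulator, and is the very background in which copper rescue shows.

Run an ordinary overexpression test in the stock as it is. Clone each gene into pCM190 and leave out doxycycline. Titrate copper around 0.6–1.1 mM until empty-vector cells are clearly slowed. Then start exponential cultures at OD600 0.1, with and without copper, and compare growth rates against empty vector in at least three independent experiments.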